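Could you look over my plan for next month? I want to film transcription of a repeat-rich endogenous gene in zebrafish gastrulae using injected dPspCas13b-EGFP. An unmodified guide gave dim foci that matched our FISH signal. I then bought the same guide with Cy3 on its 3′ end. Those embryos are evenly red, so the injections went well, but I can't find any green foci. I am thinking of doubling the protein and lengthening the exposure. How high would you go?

Your dye sits at the 3′ end, which in a PspCas13b guide is the direct repeat. Cy3 there can eliminate labeling, probably by disturbing folding or recognition, although that mechanism is unproven. Red embryos only confirm delivery, and doubling the protein will likely add background.

Reorder the guide as 5′-Cy3-spacer-repeat-3′-OH, keeping the repeat entirely native. Any 2′-O-methyl phosphorothioate belongs on the first three spacer nucleotides. Inject it at your original dose beside unmodified and non-targeting guides, and compare green nuclear foci. Expect the 5′ dye to improve on your original contrast.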